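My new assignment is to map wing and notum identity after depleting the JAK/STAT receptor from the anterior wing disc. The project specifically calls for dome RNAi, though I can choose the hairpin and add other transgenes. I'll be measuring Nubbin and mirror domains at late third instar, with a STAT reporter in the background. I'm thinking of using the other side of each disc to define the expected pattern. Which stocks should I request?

I should coexpress truncated Dome with the hairpin and define the expected pattern from separate driver-only discs. With RNAi alone, my intended reference would change fate. The pathway normally restrains Unpaired expression, so anterior knockdown supplies extra ligand to posterior cells that can still respond. Their signalling rises, mirror falls, and ectopic Nubbin-positive wing appears.

Adding UAS-domeΔCYT prevents that ectopic tissue. The hairpin has to spare the transgene, so I want one against the deleted intracellular region, such as VDRC 106071. I'll also remember that truncated Dome by itself shrinks the anterior hinge and brings wing and notum together, so I won't credit that change to the hairpin alone.

Losing the ectopic wing doesn't prove that posterior signalling is normal. I'll raise controls in parallel, image 10xSTAT-GFP and Nubbin at identical settings, and accept the posterior as a baseline only if both match. Each domain measurement will be divided by the mean for the corresponding control region.

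I'll request ci-gal4, UAS-domeΔCYT and VDRC 106071, and schedule the driver-only cross for the same day.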